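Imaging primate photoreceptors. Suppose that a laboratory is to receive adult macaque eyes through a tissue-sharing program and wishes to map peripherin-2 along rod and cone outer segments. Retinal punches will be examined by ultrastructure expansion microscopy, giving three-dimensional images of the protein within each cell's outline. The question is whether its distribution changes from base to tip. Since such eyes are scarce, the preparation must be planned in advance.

A protein map depends on the structure beneath it, and a fixation suited to one species may fail in another. Fifteen minutes in 4% paraformaldehyde (PFA) serves for mouse connecting cilia, yet adult dog outer segments treated this way emerge from expansion severely damaged and unevenly swollen. They fare better when the eyecup spends 3 hours in 4% PFA and 24 hours in 2% PFA before punching and peeling. Expansion is still roughly fourfold.

For macaque, this benefit remains to be verified. Fix an eyecup briefly and peel neighboring punches, processing half at once and long-fixing the others. Long-fix the remaining eyecup as well, and dissect it last. Expand all three sets identically, label rhodopsin, cone arrestin and peripherin-2, and grade shape blind. Inspect the target signal too, since some antibodies stain poorly after long fixation.

Intact outer segments in the immediate set justify brief fixation. Damage in every set calls for a review of handling. If both long-fixed sets alone survive, adopt long fixation, and if only the last survives, always complete it before peeling.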